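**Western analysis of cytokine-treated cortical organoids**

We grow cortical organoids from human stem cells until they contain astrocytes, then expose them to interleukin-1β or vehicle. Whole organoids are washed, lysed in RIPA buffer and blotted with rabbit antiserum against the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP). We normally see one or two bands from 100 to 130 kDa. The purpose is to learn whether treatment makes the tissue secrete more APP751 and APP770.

The signal on these blots comes from any KPI-bearing protein that the lysis releases. That can include immature APP, mature full-length APP, the shed fragments sAPPα and sAPPβ, and the related protein APLP2. Totalling the region could therefore make greater synthesis look like greater secretion.

1. **Note the extraction method.** RIPA keeps full-length APP in solution even after ultracentrifugation. For a sample enriched in secreted forms, use a detergent-free, high-speed supernatant and check it with an antibody against the intracellular C-terminus.

2. **Map the bands using pooled lysate on a 7.5% gel.** Pair anti-KPI with mouse cleavage-specific anti-sAPPα in different fluorescence channels, and probe duplicate lanes for sAPPβ if that antibody is rabbit. In human cortex, anti-KPI can detect a band near 100 kDa that neither fragment antibody recognises, possibly immature APP or APLP2. Support for this is slim, and organoids may differ.

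3. **Select the KPI band that coincides with the upper sAPPα band.** Write down its position relative to the markers. Disregard closeness to the lower sAPPα band, because its parent, APP695, has no KPI domain. If sAPPα is undetectable, leave the assignment open.

4. **Measure the selected band alone.** Use one snug box size throughout, stopping at the valley above any 100 kDa band, and sample background clear of both. Enter the lower band separately as unidentified, since it could change with treatment independently.

5. **Fix a rule for poorly separated lanes before decoding treatments.** Also confirm that the box follows the two-colour overlap on all co-probed membranes. Both precautions keep expectations from steering the boundaries.

6. **Normalise to loading and record "APP-KPI immunoreactivity".** The upper band can still contain uncleaved protein, which is only about 5–10 kDa larger than the shed forms.

7. **Test secretion with the cleavage-specific antibodies.** Quantify their upper bands, including in the culture medium, where shed protein collects. A stronger KPI band in lysate cannot by itself show increased secretion.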